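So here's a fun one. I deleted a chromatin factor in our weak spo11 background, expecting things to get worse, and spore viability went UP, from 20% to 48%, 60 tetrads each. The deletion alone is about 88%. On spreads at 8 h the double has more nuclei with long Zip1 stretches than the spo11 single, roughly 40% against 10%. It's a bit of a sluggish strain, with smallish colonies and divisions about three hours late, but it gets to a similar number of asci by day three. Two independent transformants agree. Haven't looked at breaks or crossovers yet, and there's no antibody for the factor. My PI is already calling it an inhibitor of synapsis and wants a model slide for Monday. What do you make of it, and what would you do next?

The rescue looks real, but my first bet is that the deletion buys time. A longer prophase can improve both synapsis and viability, probably because weak Spo11 keeps making breaks, though three hours may not be enough. Also, with divisions three hours late, the 8 h spreads compare different stages, and the single may already be leaving prophase. More breaks through altered chromatin or Spo11 expression comes next, with direct inhibition of synapsis third.

1. Run hourly time courses of wild type, both singles and the double, following replication, Red1, Zip1 and divisions. This shows whether prophase itself is longer or entry is merely late. Compare synapsis among Red1-positive nuclei at each strain's peak, keeping NDT80 intact.
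2. Separately, compare the spo11 single and double in ndt80 at about 8, 12 and 24 h. If the single catches up, your allele responds to extra time, as only some do. A long arrest can also hide a real difference, so a tie won't settle it.
3. Hold the single in prophase for three extra hours using inducible NDT80, then release and dissect. An unrelated slow-growing mutant is a cruder alternative.
4. If the double stays ahead, measure breaks by Spo11 oligos or Southern, then crossovers. Remember that sae2 and rad50S can underreport late breaks.

More synapsis for the same number of breaks and time in prophase would support your PI's idea, and none of this needs an antibody to the factor. For Monday, title the slide "Deletion partially suppresses weak spo11" and show the three models with their predictions.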